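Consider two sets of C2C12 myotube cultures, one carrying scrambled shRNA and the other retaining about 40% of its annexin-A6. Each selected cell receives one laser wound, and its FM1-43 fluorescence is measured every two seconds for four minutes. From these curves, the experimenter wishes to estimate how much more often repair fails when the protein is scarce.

Dye enters while the wound stays open. Uneven residual annexin probably produces intermediate leaks, leaving up to about half of short traces unreadable. Cells that never reseal, however, die and tend to detach. Therefore, map targets on a grid, relocate them after an hour, and compare groups using loss = missing wounded cells / all wounded cells. Because fusion can also require annexin, introduce shRNA about eight hours after differentiation begins. Findings vary among laboratories, so test the premises: uninjured cells must stay put, and a viability dye must show that those remaining are alive.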